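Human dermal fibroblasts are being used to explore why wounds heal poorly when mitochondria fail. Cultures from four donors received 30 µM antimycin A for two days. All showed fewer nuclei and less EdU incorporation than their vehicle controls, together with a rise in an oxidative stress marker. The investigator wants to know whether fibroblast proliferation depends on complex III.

Each count reflects the donor, the respiratory block and any other activity in the antimycin, which is a fermentation mixture. Comparing with vehicle removes the donor's baseline growth. However, if one bottle supplied every culture, the block and the other activities always occur together. More donors cannot separate them, and neither can an oxidative marker that inhibition itself raises.

It follows that the material must vary while the block stays constant. Test about three lots from at least two suppliers beside vehicle for each donor, across doses and in the same serum. Verify inhibition by oxygen consumption throughout treatment. Calculate log2(final nuclei/initial nuclei), subtract the vehicle value, and keep each lot's result separate, alongside EdU and Annexin V/7-AAD.

An effect of inhibition alone must appear with every lot that blocks respiration, and should appear with myxothiazol. One fully blocking lot that spares growth contradicts that explanation.

Lot-specific arrest is known from limited evidence in rat H9c2 cells. Fibroblasts may really need complex III in this medium, and this comparison tests that.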